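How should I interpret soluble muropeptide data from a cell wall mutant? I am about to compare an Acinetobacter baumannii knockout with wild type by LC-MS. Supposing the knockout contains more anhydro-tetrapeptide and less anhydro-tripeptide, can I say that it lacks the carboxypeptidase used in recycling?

A quick call could mislabel a transpeptidase mutant. At least in ATCC 17978 grown in LB at 37°C, losing the transpeptidase LdtAb gives that pattern, just like losing the carboxypeptidase ElsL. Look in the same extract for UDP-MurNAc-tetrapeptide, which accumulates in the elsL mutant and is undetectable in the ldtAb mutant. Use UDP-MurNAc-pentapeptide as a detection control. If the tetrapeptide precursor accumulates, pursue the carboxypeptidase with an import block and a purified enzyme assay. Otherwise, check the wall for missing 3-3 cross-links and tripeptide stems before assigning anything.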